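**Study guide: Drugs as identity tests**

A zinc biologist would naturally assume that an effect of the chelator TPEN, reversed by zinc, must involve zinc. However, TPEN also captures copper, and added zinc prevents that capture too. Separating the metals takes an additional, copper-selective chelator.

Similarly, GsMTx-4 shrinks blood clots by blocking force-sensitive channels, but it also inhibits P2X1, an ATP receptor supporting clot growth. Unless that receptor is dealt with separately, its share can be credited to force sensing. Both drugs suppress two things under one name.

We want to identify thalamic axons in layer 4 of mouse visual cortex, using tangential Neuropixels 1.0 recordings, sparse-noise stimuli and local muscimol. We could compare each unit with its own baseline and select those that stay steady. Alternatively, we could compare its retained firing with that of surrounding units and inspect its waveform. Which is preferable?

The first option requires a selectivity that coupled systems often lack.

| Blocker | Intended target | Also affected |
|---|---|---|
| TPEN | Zinc | Copper |
| GsMTx-4 | Force-sensitive channels | P2X1 |
| Muscimol | Cortical neurons | Sometimes thalamic axons |

The axonal effect might reflect lost feedback or presynaptic receptors. Either would push genuine axons into the cortical category.

Choose the second option. Axons can drop by about 80%, but still stand out against neighbours that drop by about 98%. Published experience is mixed and no cutoff is validated, so check within each session. Require residual firing plus a second waveform peak longer than 1 ms and wider than 10 channels. Confirm with thalamic tetrodotoxin (100 nL, 100 µM), which should end the firing, and leave conflicting cases unclassified.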